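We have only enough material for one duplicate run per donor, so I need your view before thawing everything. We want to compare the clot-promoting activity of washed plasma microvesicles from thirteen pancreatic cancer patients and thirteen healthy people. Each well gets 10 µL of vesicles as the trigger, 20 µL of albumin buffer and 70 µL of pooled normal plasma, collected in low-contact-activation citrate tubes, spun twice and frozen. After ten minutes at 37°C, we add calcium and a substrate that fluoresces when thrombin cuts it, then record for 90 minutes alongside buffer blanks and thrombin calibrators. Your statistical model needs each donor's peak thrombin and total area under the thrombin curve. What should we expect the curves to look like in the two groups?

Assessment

Peak and area both come from the rate at which fluorescence rises, converted to thrombin using the calibrator. To yield those numbers, thrombin must rise, peak and fall back within 90 minutes. Will these wells produce a complete burst at all?

What would start it? No tissue factor is added, so initiation depends on the vesicles and on contact activation. Healthy vesicles carry almost no active tissue factor, and even in pancreatic cancer many samples carry very little. The collection tubes deliberately minimize contact activation. Meanwhile, the pooled plasma supplies tissue factor pathway inhibitor, or TFPI, and antithrombin. Initiation has a threshold, so a tiny trigger can be quenched before thrombin activates enough factor V and VIII to amplify itself. A weak sample could therefore give no usable curve, leaving the model with missing values concentrated among the least active donors.

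Would adding phospholipid help? Double spinning leaves little membrane, so it might strengthen the curves. But procoagulant surface is part of what the vesicles contribute, and supplying it would mask donor differences. Releasing the TFPI brake makes more sense, because the vesicles would still provide the surface.

Could background clotting swamp the comparison instead? That seems unlikely with this plasma, and the blanks would show it, so I would not add a contact inhibitor. Substrate depletion also worries me little, since the calibrators allow correction and the likelier trouble is too little thrombin.

My forecast is a substantial risk of flat or late, low, unfinished curves in most healthy donors and many patients, with perhaps a few clear patient bursts. I think that is more likely than two measurable sets of peaks. Before thawing the donor samples, pilot vesicles from spare healthy blood, with and without a TFPI-blocking antibody in the plasma. Then, if the antibody is needed to get complete curves distinct from matched blanks, use it in every well and report the results as activity under TFPI blockade.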